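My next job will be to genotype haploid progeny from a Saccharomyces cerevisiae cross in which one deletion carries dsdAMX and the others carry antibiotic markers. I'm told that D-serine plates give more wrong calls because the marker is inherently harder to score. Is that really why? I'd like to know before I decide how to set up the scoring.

That explanation is possible, but it hasn't been shown. The extra errors are known from one locus in one cross, and particular plates or a single deletion construct could also be responsible. I should still budget for about one wrong call in ten, perhaps one in five.

So I can't assume that stricter scoring or fresh plates would cure it. What I need is an independent reading of the genotype, which is useful whatever the cause. Parental controls won't supply that for the progeny, and a 1:1 ratio can hide errors running in both directions.

I'll pick 20 plate-positive and 20 plate-negative progeny with a mix of the other markers, add both parents, and test each for both alleles by PCR. With no mismatches, the rule of 3/n gives an upper limit near 7.5% at 95% confidence, which I'll either accept or tighten with more samples. With a confirmed mismatch, I'll review the medium and type the entire set, trying three-primer colony PCR first.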